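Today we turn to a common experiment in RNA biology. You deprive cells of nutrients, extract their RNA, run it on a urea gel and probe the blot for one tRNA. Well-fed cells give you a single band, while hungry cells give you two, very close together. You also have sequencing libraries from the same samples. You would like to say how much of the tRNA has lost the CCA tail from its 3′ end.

Most of you would call the lower band trimmed. But take threonine tRNA from starved Trypanosoma brucei, on 8% polyacrylamide with 7 M urea. The tailless form is three nucleotides shorter, and it runs above the intact one. Go by position and you swap them. Folding that survives the urea might explain this, but the cause is not established. So we identify close bands by their ends, in five steps.

First, run fed, starved and refed samples together and probe the tRNA body. In insect-stage trypanosomes, the upper band is there after about two hours in buffered saline and vanishes quickly with feeding.

Second, count reads with complete, partial and missing tails. Remember that the tail is absent from the genome, so your alignment must allow for it. Look for tailless reads rising as the band appears. Libraries are biased, so do not expect matching percentages.

Third, and this matters most, test the ends directly. Deacylate the RNA and ligate an adapter with a splint that demands the whole tail. Only intact tRNA should shift. Or add CCA-adding enzyme and watch the trimmed band move to the mature position. Yes, adding nucleotides can send a band down the gel.

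Fourth, rule out the alternatives. A band caused by charging should disappear in mild alkali, and a precursor should bind a leader or trailer probe.

Fifth, run matched transcripts with and without the tail. They are better guides than a ladder, but they lack native modifications, so count them only as support.

When the end test, sequencing and time course agree, divide the trimmed signal by trimmed plus intact. Leave out the 3′ half, down at about 37 nucleotides, which can linger for two hours after refeeding.

Finally, the reversal is best documented for that one tRNA under those conditions. Change the tRNA, organism or gel, and you must determine the direction yourself.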